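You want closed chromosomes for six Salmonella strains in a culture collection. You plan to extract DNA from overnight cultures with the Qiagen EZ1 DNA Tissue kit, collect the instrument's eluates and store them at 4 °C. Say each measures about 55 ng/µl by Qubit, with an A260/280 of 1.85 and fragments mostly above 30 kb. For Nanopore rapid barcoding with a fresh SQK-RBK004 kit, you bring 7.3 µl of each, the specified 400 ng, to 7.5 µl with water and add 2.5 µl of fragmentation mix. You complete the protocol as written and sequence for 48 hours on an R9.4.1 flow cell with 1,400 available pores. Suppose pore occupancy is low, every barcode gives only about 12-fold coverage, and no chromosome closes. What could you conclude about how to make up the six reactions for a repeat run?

Twelvefold coverage of six genomes near 4.8 Mb is only about 350 Mb, a very poor yield for this run and enough to explain the open assemblies. With 1,400 pores available but few occupied, I am looking at a shortage of sequenceable molecules. A fresh kit makes decayed reagents unlikely, and the even failure across barcodes points to something shared rather than one bad strain or pipetting slip.

Qubit measures double-stranded DNA fairly specifically, so I believe the 400 ng. Fragments above 30 kb rule out serious degradation and suit a kit whose transposase cuts the DNA as it tags it. The A260/280 reassures me much less, because it says little about residual salts, ethanol or magnetic particles from the extraction. None of my measurements shows that an enzyme can work in this liquid.

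That matters because 7.3 µl of each 10 µl reaction is untreated eluate. Anything carried over from the instrument reaches the transposase at nearly three quarters of its original strength. If it inhibits tagging, few molecules will acquire the ends needed for adapter attachment, and I will get idle pores and low yield in all six samples despite the correct DNA mass. Cleaning the pooled library afterward would come too late. Adding more eluate would worsen the problem, and concentrating it by evaporation would retain the salts. Using less would dilute an inhibitor, but would also sacrifice DNA without my knowing how much dilution is enough.

I cannot conclude that inhibition is proven, since a failure in the shared adapter or loading step could look similar. It is my leading explanation, though, and I have no evidence that the DNA amount was wrong. For the repeat, I will gently bead-purify each eluate into 10 mM Tris and make up each reaction with 400 ng of the cleaned DNA, measured again. I will also put one untreated eluate on a spare barcode. If it yields far less than its cleaned counterpart in the same run, I will have located the fault.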